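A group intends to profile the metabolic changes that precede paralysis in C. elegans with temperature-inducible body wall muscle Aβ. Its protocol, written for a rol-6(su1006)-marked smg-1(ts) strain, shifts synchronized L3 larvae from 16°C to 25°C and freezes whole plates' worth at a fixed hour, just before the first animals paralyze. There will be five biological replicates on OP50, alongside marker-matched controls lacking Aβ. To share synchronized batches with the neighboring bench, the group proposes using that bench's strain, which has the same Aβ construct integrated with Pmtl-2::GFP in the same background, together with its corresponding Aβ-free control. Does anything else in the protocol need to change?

Paralysis in this kind of strain arrives roughly a day after the upshift and spreads through the population within several hours. A harvest just before the first animals stop moving therefore has a margin of perhaps an hour or two, less than a tenth of the induction period. Could the substitution move onset that far?

The smg-1 background is shared, so the temperature switch should work as before, and there is no reason to alter the L3 shift or the OP50. Intestinal GFP costs some protein synthesis, but that should be small beside a growing larva's total, and the corresponding control bears it too. Losing the roller phenotype changes movement and perhaps energy use, again in both arms. Neither marker undermines the comparison or calls for more than five replicates.

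What about the amount of Aβ? The same construct integrated with a different marker is a different array. Such arrays carry tens to hundreds of copies at an arbitrary chromosomal site, and independent lines can differ severalfold in expression. If paralysis depends on accumulating a toxic amount, even a 20% difference in production could plausibly move onset by several hours. That already exceeds the margin, although the direction cannot be confidently predicted from the genotype.

Would the control reveal a mistimed harvest? It never paralyzes, so it cannot. If the new strain is faster, the frozen plates will contain paralyzed, poorly feeding animals, and starvation could swamp the subtler changes that precede paralysis. If it is slower, those changes may barely have begun. All five replicates would share the error and could agree convincingly. Against the cost of a full metabolomics run, scoring a few plates is cheap.

The group should adopt the GFP pair but reset the harvest hour. Before collecting samples, they should shift a few plates at the intended density and score paralysis hourly, starting around twelve hours. If onset matches the roller strain's, the existing hour stands. Otherwise, they should move the freeze to precede the new onset by the original margin.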